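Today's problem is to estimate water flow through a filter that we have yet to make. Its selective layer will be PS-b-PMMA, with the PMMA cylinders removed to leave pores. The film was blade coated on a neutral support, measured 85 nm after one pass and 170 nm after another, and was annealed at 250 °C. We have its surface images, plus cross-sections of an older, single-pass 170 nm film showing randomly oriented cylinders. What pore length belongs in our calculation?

Notice that the second pass doubled the thickness. The first coat probably stayed intact, so two layers went onto the hotplate.

You might want to borrow a winding pore path from the older film. But stacked coats appear to microphase-separate before their boundary heals, and the orientation chosen then can outlast a long anneal. Ask what an 85 nm film does. If its cylinders stand vertically, predict that both layers will form vertical cylinders, register and join. Your provisional pore length is then 170 nm.

Flow through a cylindrical pore varies inversely with its length, and a dead end carries nothing. Borrowing the random structure could therefore make you badly underestimate this filter.

Separate early ordering is an inference, and joining needs checking for each polymer. Take a piece of the actual two-pass film, infiltrate its PMMA with metal oxide, remove the polymer and image a fractured edge. Measure the path lengths and the fraction of cylinders that span the film. Count only those cylinders when you add up the flow.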